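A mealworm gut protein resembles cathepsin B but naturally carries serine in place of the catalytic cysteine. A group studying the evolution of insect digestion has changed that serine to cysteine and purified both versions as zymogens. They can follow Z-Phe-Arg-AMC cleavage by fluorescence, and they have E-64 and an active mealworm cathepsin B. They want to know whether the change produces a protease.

A fluorescence slope is the sum of background, contaminant activity, and the activity of whatever mature mutant survives. Each term dictates part of the test.

Processing creates mature enzyme, while self-digestion can remove it within minutes. Therefore, activate with immobilized pepsin at pH 4 and room temperature, sampling every minute at first. Add 10 µM pepstatin A, remove the beads, and read immediately with 25 µM substrate and 2 mM DTT, scanning around pH 6.

Blanks measure background, and a pepsin-only mock measures carryover. Identically prepared serine parent should share the contaminants, so the rescued rate equals the mutant slope minus the parent slope. Accept rescue when this rate is reproducible and grows with processing and concentration, while parent and mock stay at background. Verify on gels that processed parent survives and that the mutant digests proteins despite pepstatin.

Counting only the signal abolished by E-64 assumes normal inhibitor binding, which the paralog's other substitutions may have spoiled. Neither resistance nor failed DCG-04 labeling therefore cancels rescue. Evidence for such resistance is limited, so titrate E-64 on your own protein.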